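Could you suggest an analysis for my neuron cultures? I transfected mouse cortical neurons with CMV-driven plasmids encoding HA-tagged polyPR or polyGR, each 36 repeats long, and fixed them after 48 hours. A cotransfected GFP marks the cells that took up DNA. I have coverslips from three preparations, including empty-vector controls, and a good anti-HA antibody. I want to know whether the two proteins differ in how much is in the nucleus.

Go straight to anti-HA staining and measure localization from the images. PolyPR can escape both tag and repeat antibodies when a long repeat is expressed from an endogenous promoter in tissue, and that setting calls for transcript measurements and a denatured-lysate immunoassay first. Your plasmids overexpress just 36 repeats, a form that stains readily, so you do not need that preliminary work.

Permeabilize, block, and stain all coverslips together, adding DAPI. Collect confocal images at fixed settings without saturating bright nuclear spots. Choose cells by GFP so that the HA pattern does not influence selection.

Draw the nuclear mask from DAPI, and define cytoplasm as the GFP-filled cell body minus that mask. Subtract the corresponding empty-vector background from the mean HA intensity in each compartment, then divide nuclear by cytoplasmic intensity. Average within each preparation and treat the preparations as your replicates.

Expect polyPR to be mainly nuclear, often concentrated in nucleoli. If a coverslip is blank, troubleshoot the transfection and staining in the ordinary way.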